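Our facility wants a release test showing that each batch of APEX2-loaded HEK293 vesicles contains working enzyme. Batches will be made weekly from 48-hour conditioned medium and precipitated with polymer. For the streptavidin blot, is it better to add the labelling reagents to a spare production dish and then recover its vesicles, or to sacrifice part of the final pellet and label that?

A spare dish would test the product at its most dilute, with its producers still present. Sparse particles can give no readable signal there even though their catalyst is sound. Low concentration is probably why, but the surrounding culture may also soak up reactants.

Your spare dish would therefore yield biotinylated cells and nearly blank vesicles, and you would discard good batches.

Sacrifice some pellet, since vesicles should be concentrated before the reaction. From cleared medium, concentrated about tenfold, precipitate two small test portions. Leave them unlysed and cover both with 500 µM biotin-phenol for 30 minutes. Give just one of them 1 mM H2O2 for one minute, then quench and lyse both. Blot about 25 µg of each, and pass the batch when the peroxide-treated pellet gives a clearly stronger smear.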